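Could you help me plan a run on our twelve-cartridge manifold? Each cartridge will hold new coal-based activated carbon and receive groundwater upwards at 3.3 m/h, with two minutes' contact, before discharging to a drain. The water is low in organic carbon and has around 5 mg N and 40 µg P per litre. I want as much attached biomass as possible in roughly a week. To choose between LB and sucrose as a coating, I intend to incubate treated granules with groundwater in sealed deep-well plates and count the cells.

Cell counts from closed vessels of this kind of water rank those two coatings in the opposite order to once-through beds. Sealed wells are closed batches, where a lack of minerals restricts growth on sucrose and LB comes out far ahead. Your cartridges are small columns, where sucrose should give roughly fivefold more attached cells than LB near day eight, before the lead fades.

Drop the plates and use sucrose. Give washed, dried granules 24 hours in sterile 5.9 g/L sucrose, at 4 mL per gram, room temperature and 150 rpm. Follow that with 24 hours of shaking in sterile purified water, and pack the cartridges.

If you want your own ranking, let the manifold provide it. Assign three cartridges each to unloaded carbon, LB, sucrose, and sucrose with trace nitrogen and phosphorus. Count attached and effluent cells on days four and eight. For attached counts, sonicate 1 g of wet top-layer granules in 10 mL water for 30 seconds, stain with SYBR Green I and run flow cytometry, reporting per dry gram. Otherwise, fill all twelve with sucrose-loaded carbon and harvest the tops on day eight.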